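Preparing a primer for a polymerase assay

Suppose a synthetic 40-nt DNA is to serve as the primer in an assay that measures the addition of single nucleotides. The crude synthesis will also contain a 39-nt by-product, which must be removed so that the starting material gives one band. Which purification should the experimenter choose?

The two strands differ by just one nucleotide. For short oligos about 20 nt apart, SPRI beads at 7.5% PEG with adjusted isopropanol can replace a gel, provided some carryover is acceptable. A 39-mer and a 40-mer, however, would be captured almost equally.

Single-nucleotide resolution calls for denaturing PAGE. Load a long 15–20% polyacrylamide–urea gel lightly, and run it until the bands are clearly apart. Cut out the upper, full-length band, elute and desalt it, and use that gel-purified primer in the assay.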